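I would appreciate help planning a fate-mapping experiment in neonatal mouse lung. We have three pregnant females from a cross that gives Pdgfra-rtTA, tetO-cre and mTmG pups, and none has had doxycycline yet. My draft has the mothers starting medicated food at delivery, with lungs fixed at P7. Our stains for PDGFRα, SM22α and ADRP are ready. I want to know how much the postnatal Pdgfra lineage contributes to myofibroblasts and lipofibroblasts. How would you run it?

The main change I would make is to give the pups their first dose directly. They will not eat the food, and too little doxycycline is likely to reach them through nursing. The resulting gaps in labeling would shrink the apparent contribution to both cell types. A maternal injection would still have to travel through milk.

1. Leave the females on ordinary chow until delivery, because prenatal induction brings in extra lineages, including some endothelium. Reserve one litter to remain undosed.

2. On P0, weigh each experimental pup and inject doxycycline once, intraperitoneally, at 100 mg/kg. The volume in µL is dose (mg/kg) × weight (g) ÷ concentration (mg/mL). A convenient solution is 10 mg/mL in sterile saline, which means 16 µL for a 1.6 g pup. Use a 30-gauge or finer needle and note any leakage.

3. Put those mothers on 625 mg/kg doxycycline chow the same day and keep them on it until P7. GFP will mark cells that expressed the driver during that week, so avoid calling it a birth pulse.

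4. Examine undosed pups of the matching genotype. You should find only occasional GFP-positive cells.

5. Calculate efficiency by dividing cells positive for both GFP and PDGFRα by all PDGFRα-positive cells.

6. Calculate fate as the fraction of GFP-positive cells with SM22α or ADRP. Expect the great majority to be myofibroblasts, but remember that sparse labeling could give that same split. For contribution, count the GFP-positive fraction of each marker population and read it alongside efficiency.

7. If efficiency is disappointing, check your injection technique first, then try repeat dosing in a pilot.

Support for the advantage over chow alone is qualitative, and poor milk transfer is a presumed explanation. You can check the advantage by measuring efficiency in an additional litter whose only source is the mother's food.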